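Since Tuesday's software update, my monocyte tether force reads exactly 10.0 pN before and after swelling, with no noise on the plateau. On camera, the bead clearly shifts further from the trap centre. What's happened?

Most likely the software is clipping the force output at 10.0 pN, because the update introduced or reset a range limit. A real trapped bead always shows thermal noise, and the extra displacement on camera suggests that your force really is rising. Less likely, the channel now reports a force clamp setpoint or held value, or a detector input is saturating at 10 V with its conversion factor reset to one.

To tell them apart, trap a free bead and move the stage at increasing speeds to take the Stokes drag past 10 pN, recording both force and raw detector voltage. For a 3 µm bead in room temperature buffer, far from the glass, that takes roughly 400 µm/s. If force flattens while voltage keeps rising, raise the software limit. If both flatten, reduce the gain or widen the input range, then recalibrate. If it reads 10.0 even at rest, check the exported channel and switch off feedback.

Your runs since Tuesday are probably recoverable from unclipped raw voltages, or by tracking the bead on video and multiplying displacement by trap stiffness, provided it stayed within the linear range. Don't use the 10.0 values. Back up the files, check stiffness and sensitivity against your pre-update records, and ask the vendor for a rollback if no setting explains it.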